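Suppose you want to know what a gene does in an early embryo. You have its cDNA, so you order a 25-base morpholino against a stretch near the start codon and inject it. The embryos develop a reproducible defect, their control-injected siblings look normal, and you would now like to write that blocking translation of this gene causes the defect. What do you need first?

Most of you would run a western blot. But protein also disappears when splicing fails, and your cDNA hides the introns.

So map the target onto genomic sequence. If it spans an exon–exon junction, the intervening intron may be retained, even when only about 12 consecutive bases can pair with the pre-mRNA. Evidence for that is thin, and its frequency is unknown. If the target lies wholly within an internal exon, that exon may be skipped, start codon and all.

Test for both by RT-PCR at your phenotyping dose. Put primers in the exons flanking the junction, or on either side of the targeted exon. Retention adds the intron's length to the product, while skipping subtracts the exon's. A longer band must survive DNase, vanish without reverse transcriptase and be enriched over control siblings, because genomic DNA and ordinary pre-mRNA mimic it. Sequence abnormal bands, and measure the correct product against a reference transcript, since faulty RNA may decay. Finally, confirm the defect with a non-overlapping morpholino and check splicing of close paralogues.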